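Enzyme sequencing is supposed to tell you what ends a sugar chain. You add an enzyme that removes galactose and see whether the chain's chromatographic peak moves. But some zebrafish egg chains end in two stacked galactoses, which the usual bovine enzyme won't cut. The peak stays put, and you record no galactose.

Now go to sea, where a symbiont of diatoms, Richelia, is recognised by orange fluorescence. In some blooms it is red, nobody knows why, and on a filter it disappears among the host's chloroplasts. The mechanisms differ, but each time an unfamiliar form gets scored as nothing.

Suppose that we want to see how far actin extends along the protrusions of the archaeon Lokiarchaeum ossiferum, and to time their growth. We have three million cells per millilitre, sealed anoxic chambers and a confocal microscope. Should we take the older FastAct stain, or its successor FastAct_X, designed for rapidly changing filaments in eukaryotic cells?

Ask yourselves where those credentials come from. The stain is our enzyme, and this distantly related actin is our oddly ended chain. If recognition fails, we'll draw actin-free protrusions, just as the ecologist lists empty hosts.

And FastAct_X does barely stain these cells, as does SiR-actin, probably because they fit the divergent protein badly. The older FastAct lights up bodies and moving protrusions. You couldn't have deduced that ranking, nor the complication that our detector disturbs a living specimen: it seems to cut growth speed by about half, though the measurements are few.

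So choose original FastAct, dilute it 1:1,000 into the culture, and give it three hours or more before mapping actin. Then time growth in a second, unstained chamber, using differential interference contrast.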